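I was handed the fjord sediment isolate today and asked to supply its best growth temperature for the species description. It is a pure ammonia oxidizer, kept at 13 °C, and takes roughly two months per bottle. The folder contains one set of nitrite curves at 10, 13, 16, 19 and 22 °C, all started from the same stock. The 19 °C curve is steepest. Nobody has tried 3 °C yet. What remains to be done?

I don't yet know whether it can keep that pace at 19 °C. One subculture won't settle it, because slowing can continue past passage two. I'll run 16, 19 and 22 °C beside the 13 °C control for at least three passages, fixing the dilution and nitrite level at transfer. Then I'll plot exponential ln(nitrite) slopes by passage, discard temperatures whose rate or final nitrite keeps sliding against the control, and choose the fastest survivor. Ambiguous lines get further transfers. I'll start 3 °C now, since it could take a year.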